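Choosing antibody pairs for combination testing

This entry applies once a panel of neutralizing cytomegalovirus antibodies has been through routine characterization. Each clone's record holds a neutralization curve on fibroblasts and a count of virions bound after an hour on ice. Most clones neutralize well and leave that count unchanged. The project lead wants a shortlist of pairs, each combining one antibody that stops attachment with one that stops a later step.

Classify the clones at 37°C before pairing them. Cold counts may reflect only heparan sulfate tethering, so a clone that looks inert there could halve warm retention and be misfiled.

1. Preincubate virus for two hours at 37°C with buffer, isotype control or a neutralizing dose. Split each mixture among cold binding, warm binding and infectivity assays so the results are comparable.
2. Add the warm portion to cells at 37°C for 20 minutes, replace it with medium containing the same treatment, and fix 100 minutes later. This permits firm receptor binding.
3. Count surface and internal particles together, without protease stripping, since both have attached. Divide treated by control to obtain A.
4. Label capsid and envelope separately, because envelope-free capsids mark penetration. The treated-to-control ratio of penetrated fractions is P.
5. Pair clones showing reduced cold binding or low A with clones showing normal binding in both arms and low P. Flag mixed clones, as effects can coexist.

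The temperature discrepancy rests on one inhibitor. Check low A with an early time course, because degradation also removes particles.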